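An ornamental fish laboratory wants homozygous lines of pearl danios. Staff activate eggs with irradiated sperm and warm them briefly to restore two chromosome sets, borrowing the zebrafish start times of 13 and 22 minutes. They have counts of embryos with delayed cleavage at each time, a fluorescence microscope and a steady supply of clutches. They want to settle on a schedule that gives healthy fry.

Delayed cleavage arises, in zebrafish, because heat blocks the second centrosome duplication while DNA keeps replicating. A healthy fry requires something more: the embryo must withstand the heat. Stall counts cannot measure that, and most stalled embryos may be deformed or dead a day later.

Tolerance follows the stage heated. In zebrafish at 28 °C, it peaks at around 18 minutes, in a gap of roughly two minutes between pronuclear fusion and first prophase. Both borrowed times miss this gap. It follows that you should locate the stage and then measure health around it. The pattern is untested in pearl danios, so treat both the stage and the zebrafish dose, 42 °C for two minutes, as starting guesses.

1. Fertilize in vitro to synchronize the eggs, and keep their temperature constant.
2. Fix unheated samples every two minutes from 10 to 30 minutes, extending the range if necessary. Stain DNA, α-tubulin and γ-tubulin to see when fusion finishes.
3. Heat sibling batches at two-minute spacing around that moment, and at the borrowed times, using several clutches. Wider spacing could step over the peak. A mesh-bottomed tube makes transfers abrupt.
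4. As controls pass through their first two cleavages, collect embryos one division behind. Accept one-cell and two-cell stalls, and reject irregular cleavage or acellular patches.
5. Score shape after a day, and swim bladders when controls have inflated theirs.
6. Check that chromosome spreads match ordinary diploids of this species and that a paternal marker is missing.

If N eggs give S clean stalls, M normal embryos and B fry with swim bladders, then yield = (S/N) × (M/S) × (B/M). The existing counts inform only the first factor. Choose the schedule with all three in hand, because the gentlest time need not give the most fry per egg.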